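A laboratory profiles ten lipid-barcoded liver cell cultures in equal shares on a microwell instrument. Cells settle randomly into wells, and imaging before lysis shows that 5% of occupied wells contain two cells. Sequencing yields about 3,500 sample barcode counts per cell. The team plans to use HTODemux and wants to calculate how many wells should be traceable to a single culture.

Thousands of counts per cell can push HTODemux into calling false doublets. A second cell comes from another culture nine times in ten, so only 5% × 0.9 = 4.5% of occupied wells should show two tags. Yet each singlet has nine chances of a false positive, losing 1 − (1 − f)^9 at independent error rate f. Depth may raise f, though this is untested. Use deMULTIplex2 or demux_tags and compare with 4.5%. Check also for missed doublets, a risk with hashSolo or relaxed hashedDrops, and for unassigned cells, a risk with default hashedDrops.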